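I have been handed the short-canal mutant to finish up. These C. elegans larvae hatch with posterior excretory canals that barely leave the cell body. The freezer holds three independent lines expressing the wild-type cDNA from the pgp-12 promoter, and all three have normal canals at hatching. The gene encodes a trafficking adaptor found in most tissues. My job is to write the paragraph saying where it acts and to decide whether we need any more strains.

Reporters for pgp-12, like those for glt-3, are also expressed in other embryonic tissues, and canal outgrowth starts in the embryo. Our lines share that promoter, so I can only write "consistent with cell autonomy." The risk is unmeasured, so I will image our fragment's reporter in whole embryos.

Then I will repeat the rescue using the cleaner 785 bp T28H11.8 promoter, or drive ZIF-1 from it to deplete ZF1-tagged endogenous adaptor. Native ZIF-1 degrades tagged proteins in early somatic cells, so I need tag-only, no-driver controls, plus zif-1(gk117) if the adaptor is needed then.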